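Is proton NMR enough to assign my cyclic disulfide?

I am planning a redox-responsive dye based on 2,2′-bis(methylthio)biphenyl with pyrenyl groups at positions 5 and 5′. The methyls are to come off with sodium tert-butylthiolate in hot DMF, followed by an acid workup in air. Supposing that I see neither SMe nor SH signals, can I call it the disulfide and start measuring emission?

A spectrum without SMe or SH fits a dibenzothiophene just as well as a disulfide. The corannulyl counterpart of your compound mostly forms that one-sulfur ring with excess tert-butylthiolate in DMF at 160 °C, followed by HCl. Whether pyrenyl compounds follow suit remains open, so start by counting sulfurs with high-resolution mass spectrometry.

From your precursor's mass, subtract 28.031 for the dithiol, 30.047 for the disulfide and 62.019 for the dibenzothiophene. Cross-check the purified dye by NMR in case the ion is a fragment. Start the emission work once the two-sulfur formula is confirmed.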